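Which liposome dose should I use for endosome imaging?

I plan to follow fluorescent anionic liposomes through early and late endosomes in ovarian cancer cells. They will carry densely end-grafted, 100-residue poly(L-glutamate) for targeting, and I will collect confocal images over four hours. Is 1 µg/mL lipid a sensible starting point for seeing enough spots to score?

Run bare, grafted and layered liposomes at that dose first, comparing fluorescence after washing and correcting for background and particle brightness. Your coating could dim the images: in at least one ovarian cancer line, it lowers association about tenfold from bare, while poly(L-glutamate) layered over poly(L-arginine) raises it about tenfold. Each pairing needs checking, since anchored hyaluronan boosts uptake in CD44-rich liver cancer cells. Layered particles tend to linger on the surface, however, whereas bare ones enter rapidly. Unless the graft itself is your subject, image endosomes with bare liposomes.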